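## Iodixanol stops collagen from setting

Neutralized collagen I mixed with as little as 3% iodixanol stays liquid through the usual half hour at 37°C. Matching the refractive index of cells takes about 22% w/v, so expect premixing to fail. For native collagen, your best bet is to set the gel first and soak iodixanol in afterward.

Iodixanol causes the failure, and dialyzing it out restores gelling. It likely blocks fibril assembly, possibly by disrupting water-mediated hydrogen bonds or by binding collagen weakly.

## How far this holds

This holds for cell-free bovine collagen I at 4 mg/mL in neutral PBS. Assume other collagen I preparations are vulnerable, and do not count on longer warming. Premixing still works for gelatin-containing resins, which set on cooling with 22% iodixanol.

## Set first, then soak

Soaking might affect existing fibrils, so anyone new to this route should confirm that a soaked gel holds when tilted as well as an untreated one throughout the planned imaging period. Then check cell viability and spreading.

Neutralize collagen on ice at 1x salt, add cells in iodixanol-free medium and cast thinly. Incubate at 37°C for 30–60 minutes, until set.

Overlay with isotonic medium containing iodixanol, aiming for an index of 1.37–1.375. Estimate the index as 1.335 + 0.0016 × percent iodixanol, and tune it by refractometry. Exchange the overlay two or three times, allowing an estimated hour to equilibrate a 1 mm gel, or four hours for 2 mm. Keep iodixanol in the imaging bath.

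## When iodixanol must be present during setting

Covalent crosslinking is a workable route for printing. Combine 0.3% highly norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP photoinitiator, all w/v. Cure at 405 nm, starting at 525 mJ/cm² for filamented light printing. Warming cannot replace light, because highly modified collagen does not heat-set even without iodixanol. The protein is mostly gelatin, so do not treat the product as native fibrillar collagen.

After curing, expect a storage modulus around 200 Pa from neutral resins with iodixanol, and about five times that from acidic resins without it. Iodixanol can reduce crosslinking efficiency, but this is not a like-for-like comparison, since the difference in pH could also contribute. Printed gels lose about half their compressive stiffness after a day in buffer, so measure your final formulation after equilibration.

## What to do by default

Keep iodixanol out of native collagen until it has set. Try soaking it into a spare gel, and commit your samples once that gel holds.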